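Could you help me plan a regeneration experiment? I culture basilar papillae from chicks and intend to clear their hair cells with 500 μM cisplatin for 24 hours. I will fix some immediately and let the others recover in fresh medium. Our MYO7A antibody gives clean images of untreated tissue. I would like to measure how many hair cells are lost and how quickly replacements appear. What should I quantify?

The natural first move is to count MYO7A-positive cells at each time and call the increase regeneration. However, in newborn mouse cochlea, your exposure leaves hair cells standing but scarcely stained, probably by curbing protein synthesis. Their labeling comes back almost completely within a day of washout, mimicking replacement. Chicks do regenerate hair cells, but whether they also show this fading needs testing.

Fix treated and vehicle cultures at drug removal and 24 hours later. Add a dose near 100 μM as a candidate control for killing. Stain for MYO7A, cleaved caspase-3, nuclei, and actin with phalloidin. Take full-depth confocal stacks at unchanging settings, then repeat MYO7A at high gain.

Above all, treat any bundle or cuticular plate over a sound nucleus as an existing hair cell, whether or not it shows MYO7A. List empty sites and apoptotic cells separately, using side views to exclude supporting cells. Compare equal areas at matched positions, recording brightness independently.

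If staining rebounds while structural numbers hold steady, the original cells have recovered their marker. Claim regeneration only after demonstrating structural loss followed by replacement.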